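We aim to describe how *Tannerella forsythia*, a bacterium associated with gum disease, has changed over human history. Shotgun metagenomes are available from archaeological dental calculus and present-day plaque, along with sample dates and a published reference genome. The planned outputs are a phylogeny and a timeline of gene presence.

Species identity will be settled before any reference is chosen. Ancient calculus often contains *Candidatus* Tannerella abscondita, which maps to *T. forsythia* but lacks prtH and forsylisin, so direct mapping can falsely suggest that virulence was acquired recently. We will assemble and bin each sample separately, add genomes from across the genus, cluster at 95% average nucleotide identity, and confirm that the clusters form clades in marker gene trees. SNPs and gene frequencies will then be analysed within each species. Any trend that disappears on separation will be attributed to which species were sampled.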